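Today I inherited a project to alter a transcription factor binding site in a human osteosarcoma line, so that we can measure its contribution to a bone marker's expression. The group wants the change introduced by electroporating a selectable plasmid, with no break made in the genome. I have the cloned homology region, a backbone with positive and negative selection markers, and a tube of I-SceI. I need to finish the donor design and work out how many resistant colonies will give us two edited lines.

My instinct is to digest the donor before electroporation, but that could be expensive. In fibrosarcoma cells it can sacrifice around two thirds of the stable colonies, and perhaps every targeted one, compared with cleaving a circle inside the cell. The evidence is narrow and linear DNA works well elsewhere, so my bone line needs its own test.

First, I'll position the I-SceI site about 1 kb from the altered motif, leaving homology on each side of the cut. Repair tends to overwrite donor sequence near the ends, so at a few hundred bases I would expect to lose most edits. The best distance is uncertain, and sequencing will tell me how mine performs.

Second, I'll mix 10 micrograms of circular donor with about 13 micrograms of a plasmid making nuclear-localized I-SceI in 0.8 mL. A few micrograms of the messenger RNA can substitute if I want to avoid integrating that plasmid.

Third, I'll prepare two more cuvettes, one with pre-cut donor and one with uncut donor and no nuclease. Empty vector will bring each to 23 micrograms, so a carrier effect can't mislead me.

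Fourth, I'll select each at several densities and grow about 500 cells without drug for plating efficiency. Integration frequency equals resistant colonies / (cells plated × plating efficiency).

Fifth, I'll size the real run. If I provisionally take one colony in a thousand as targeted and half of those as edited, two lines require 4,000 colonies on average. Dishes equal that number / (integration frequency × viable cells per dish). At 0.001 and 100,000, that makes 40, and I'll add spares.

Last, I'll amplify across both junctions, since a donor can copy one flank and then land elsewhere. I'll sequence the motif and, if the target is single-copy, confirm that the unmodified product is gone. Targeting leaves a duplication, so I'll counterselect for backbone loss and resequence before anyone measures expression.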